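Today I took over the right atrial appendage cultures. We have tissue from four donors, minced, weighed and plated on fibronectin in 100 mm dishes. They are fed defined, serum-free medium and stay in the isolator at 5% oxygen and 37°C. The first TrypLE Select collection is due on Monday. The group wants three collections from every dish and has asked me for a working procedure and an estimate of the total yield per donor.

It is tempting to multiply Monday's count by three, since the explants will already be established. But that assumes the dish comes through the harvest unchanged. Even a short TrypLE exposure can leave it poorly adhesive, probably by stripping the fibronectin, and our medium may supply nothing in its place. The tissue would go on releasing cells that cannot hold on, and later collections could collapse. Washing will not restore the surface, and I should not trust leftover coating or the cells' own matrix.

So fibronectin goes back on every time I keep the explants:

1. I remove the medium and wash with saline free of calcium and magnesium.
2. I add 1× TrypLE Select at 37°C until the outgrowth lifts, allowing up to seven or eight minutes.
3. I dilute and collect the suspension, then rinse away the remaining enzyme without moving the tissue.
4. I cover the plastic and explants with about 5 mL of 10 µg/mL fibronectin in saline for 30 minutes at 37°C. This is the step that protects the next harvest.
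5. I replace it with complete serum-free medium and resume incubation.
6. I collect again near confluence. That usually takes a week, but with our steady oxygen and temperature it could take two to five days.

If isolator time is short, I can replace step 4 with 10 µg/mL fibronectin in the fresh medium. Either way, I will look for spreading cells each day. If I find aggregates on otherwise empty plastic, I will use time-lapse imaging to see whether cells emerge and turn back before I call the tissue spent.

I cannot promise a total yet. Support for this is limited, the problem may depend on the setup, and there is no established recovery figure. I will assign equal tissue masses from each donor to refeeding alone, recoating and supplemented medium, then forecast from viable cells per milligram and the ratio of second to first harvest. For dishes without new fibronectin, I will budget only Monday's cells.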